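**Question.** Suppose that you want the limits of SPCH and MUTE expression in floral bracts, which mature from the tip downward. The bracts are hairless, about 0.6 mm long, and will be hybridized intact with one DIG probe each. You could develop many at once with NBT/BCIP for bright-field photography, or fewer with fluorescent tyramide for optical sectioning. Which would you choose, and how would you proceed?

**Model answer.** Placing a limit amounts to claiming that nothing lies beyond it. Where a population peters out gradually, its outermost members may fall below detection, and the recorded limit then belongs to the assay. Extra specimens only repeat that error. In a bract, any SPCH cells lingering among maturing apical cells would be the ones at risk, and SPCH would seem to stop before it really does.

Colour development can miss such cells in leaf primordia, probably through lower sensitivity, shortening the SPCH domain and understating its overlap with MUTE. Bracts may behave similarly, which a few processed by each method should reveal.

I would therefore choose tyramide, although no specimen needs two colours. Following peroxide quenching and blocking, I would detect DIG with a mouse antibody, a peroxidase-conjugated secondary and Alexa Fluor 488 tyramide, requiring blank sense controls. Two days in ClearSee with 1% Calcofluor White would clear the tissue and outline its cells. I would read the limits from base-to-tip confocal stacks, confirming epidermal signal in orthogonal views.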